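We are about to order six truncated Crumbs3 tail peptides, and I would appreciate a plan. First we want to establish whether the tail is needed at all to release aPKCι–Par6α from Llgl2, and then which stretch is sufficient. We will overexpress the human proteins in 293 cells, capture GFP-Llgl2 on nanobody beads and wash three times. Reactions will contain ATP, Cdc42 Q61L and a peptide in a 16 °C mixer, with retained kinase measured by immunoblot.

Put the washed beads into 10 μM ADP with 10 mM MgCl₂ before starting any reaction. If you skip this, most of the kinase leaves within minutes on ATP alone, and the whole tail will seem dispensable. With it, efficient release calls for Cdc42 and Crumbs3 alongside ATP. The preload is thought to replace ADP lost during isolation, although that mechanism is unsettled.

Test the full-length tail first. At 16 °C, compare 100 μM ATP alone against ATP plus 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM peptide. Add one tube lacking only ATP and another lacking only peptide, since the latter shows what the tail itself contributes. Measure aPKCι relative to Llgl2 on the beads at 0, 2.5 and 15 minutes.

You should see little loss with ATP alone or the regulators alone, and essentially complete loss with everything present. If omitting the peptide also reduces release, run all six truncations on one preloaded batch and take forward the shortest that matches the full tail.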